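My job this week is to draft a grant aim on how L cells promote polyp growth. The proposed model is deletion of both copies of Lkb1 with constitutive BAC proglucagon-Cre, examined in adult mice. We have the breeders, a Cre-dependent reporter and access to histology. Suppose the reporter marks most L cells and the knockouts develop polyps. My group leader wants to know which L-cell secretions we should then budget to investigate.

Before I list secretions, I need grounds for blaming L cells, and this cross can't supply them alone. In mouse small intestine, the driver also labels GLP-1-negative mesenchymal cells in the villus core, even with no gene knocked out. Lkb1 is at risk in those cells too.

That bears directly on the aim. Deleting both copies with this driver produces large gastroduodenal polyps in which most labelled cells lie in connective tissue. Stromal deletion is the likely cause, though that falls short of proof, since the driver also reaches enteroendocrine cells, pancreatic α-cells and some brain neurons. I could spend the whole budget on the wrong cell type.

So what do I need, and in what order?

First, I need the labelling pattern with Lkb1 intact, at the age when we will assess polyps. I'll use duodenum from Cre-positive and Cre-negative littermates, both with the Cre-dependent reporter. Newborns would be quicker, but stromal label is undetected then. Borrowing a direct proglucagon promoter reporter won't help either, because it shows only current or recent expression and misses these cells.

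Second, I'll stain for the reporter and GLP-1 and give the lamina propria its own column on the scoring sheet. Labelled, hormone-negative mesenchymal cells there, present only with Cre, will show that our line marks stroma.

Third, I can characterise them with separate vimentin and α-smooth muscle actin co-stains. Each will pick out only a subset, and some L cells express vimentin, so I'll make each call from location, shape and GLP-1 together. I'll score the polyps the same way.

Fourth, if the labelled stroma expresses Lkb1, it makes sense to try an epithelium-restricted driver and see whether it reproduces the polyps.

I'll write the aim around identifying the responsible compartment, cost in that second cross, and make the secretion work conditional on evidence for an epithelial cause.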